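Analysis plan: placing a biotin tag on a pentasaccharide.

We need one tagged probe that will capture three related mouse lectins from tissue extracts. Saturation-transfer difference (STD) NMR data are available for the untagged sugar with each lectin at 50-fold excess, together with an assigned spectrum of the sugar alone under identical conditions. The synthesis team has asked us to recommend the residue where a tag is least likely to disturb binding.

Choosing the residue with the lowest STD could put the tag inside a binding site. Exchange between free and bound sugar can broaden contact protons until they give no STD, making an essential residue look dispensable.

Before ranking positions, we will overlay each lectin's unfiltered off-resonance spectrum on the free sugar's and compare every assigned signal's width and height.

If particular protons broaden severely only with a lectin, we will calculate no percentage map for it. We will record those protons as probably involved, with unmeasurable STD, and exclude their residues from tagging, along with residues showing clear STD. Signals already broad in the free sugar will remain undetermined.

For lectins without marked selective broadening, we will calculate (I_off − I_on)/I_off and normalize to the strongest proton.

We will favor a residue that stays sharp and shows little or no STD with all three lectins. Because broadening is indirect evidence, we will check that a competitor reverses it. We will also test binding of the finished probe before using it on extracts.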